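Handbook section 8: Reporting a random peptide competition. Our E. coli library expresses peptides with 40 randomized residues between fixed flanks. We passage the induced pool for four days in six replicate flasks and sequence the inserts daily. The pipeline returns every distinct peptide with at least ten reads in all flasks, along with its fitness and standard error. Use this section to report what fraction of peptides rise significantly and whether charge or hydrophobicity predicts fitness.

Group the peptides into families before calculating anything. Mutation during propagation and nonrandom library construction can produce near-identical relatives that pass the read filter in every flask. One family can fill a fifth of the table, although evidence on how often this happens is thin. Counting its members separately inflates the hit rate if it wins and deflates it if it loses. Either way, intervals become too narrow.

1. Count mismatched residues between every pair of peptides, including the flanks, because those mutate too. Use edit distance when lengths differ.

2. Plot the distances to expose relatives. Unrelated peptides differ at about L(1 − Σp²) positions, where L is the randomized length and p represents the residue frequencies. Expect about 38 here, so near matches are essentially never coincidences.

3. Run single-linkage clustering, which joins any pair within a cutoff, over many cutoffs. Choose one where membership is stable, so that the grouping is not arbitrary. Without a plateau, inspect alignments and report sensitivity to the cutoff.

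4. Tabulate members and apparent hits per family to see whether one lineage dominates. If all clusters are singletons, counting sequences is valid.

5. Represent each family by its member with the highest w = 1/SE². Picking the fittest would favor lucky noise. Divide significantly rising representatives by the number of families, and base the binomial interval on those counts. Report both sequence and family totals.

6. Give regressions a random effect for family, so that one lineage cannot set the slope. For R², collapse families to weighted means, Σwx/Σw, with weights Σw. Confirm conclusions using representatives alone, because numerous singletons shrink mixed-model residuals.

7. State that the rate describes detectable families, since early growth and read filtering probably remove harmful peptides. A rise means only beating the pool average, which a harmless peptide can do.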